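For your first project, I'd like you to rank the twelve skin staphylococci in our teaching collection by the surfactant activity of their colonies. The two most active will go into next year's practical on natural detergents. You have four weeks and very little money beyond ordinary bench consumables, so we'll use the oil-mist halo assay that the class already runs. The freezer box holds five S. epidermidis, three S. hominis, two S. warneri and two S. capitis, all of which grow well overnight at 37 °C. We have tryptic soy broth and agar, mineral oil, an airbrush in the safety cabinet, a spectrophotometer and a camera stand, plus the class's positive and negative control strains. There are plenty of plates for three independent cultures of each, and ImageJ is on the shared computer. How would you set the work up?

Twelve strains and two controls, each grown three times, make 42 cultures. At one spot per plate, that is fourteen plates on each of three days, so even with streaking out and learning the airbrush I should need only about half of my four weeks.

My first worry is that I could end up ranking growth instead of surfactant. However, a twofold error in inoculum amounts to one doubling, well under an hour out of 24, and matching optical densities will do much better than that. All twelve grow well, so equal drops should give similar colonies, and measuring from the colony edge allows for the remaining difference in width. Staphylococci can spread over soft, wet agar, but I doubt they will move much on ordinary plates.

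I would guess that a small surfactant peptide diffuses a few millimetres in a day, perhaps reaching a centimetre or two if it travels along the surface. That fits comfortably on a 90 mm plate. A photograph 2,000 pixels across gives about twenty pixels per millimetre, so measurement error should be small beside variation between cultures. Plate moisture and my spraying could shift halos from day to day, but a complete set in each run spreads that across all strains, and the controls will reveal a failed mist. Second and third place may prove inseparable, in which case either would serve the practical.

All of that makes the widths precise, but I should also ask what besides activity sets them. My estimate of distance depended on how the peptide travels, and four species may make peptides that travel quite differently. A strong but poorly soluble surfactant could give a narrow ring every time. Checking only the halo winners would never uncover it, so I need a second test of every strain in which distance across agar plays no part.

Drop spreading on Parafilm costs almost nothing. In each of the three runs, I'll grow two matched plates per strain, misting one and suspending the colony from the other in 500 µL of water. After vortexing, I'll set out 20 µL drops and photograph them at one minute, with water and both control strains for comparison. Wider drops indicate more recoverable surfactant activity, and I'll choose the top two on that basis. Halo widths will be listed separately, with any strain that ranks very differently retested in week four.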